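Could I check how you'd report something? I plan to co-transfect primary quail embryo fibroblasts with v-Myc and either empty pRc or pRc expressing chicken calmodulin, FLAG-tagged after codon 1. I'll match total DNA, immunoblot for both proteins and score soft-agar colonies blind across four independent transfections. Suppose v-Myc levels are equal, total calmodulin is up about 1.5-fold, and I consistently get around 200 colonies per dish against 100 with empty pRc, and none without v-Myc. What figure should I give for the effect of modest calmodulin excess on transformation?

Soft-agar scoring relies on normal cells being unable to grow without anchorage, and on the oncogene being sufficient to overcome that restriction. Primary cells deserve a check on this point, because primary rodent fibroblasts generally need a cooperating oncogene alongside Myc. Quail embryo fibroblasts, however, are readily transformed by v-Myc alone. The 100 colonies with empty vector, and none without v-Myc, show that the assay has a usable baseline and negligible background here.

A second possibility is that the calmodulin plasmid improves delivery or expression of v-Myc. That would have to roughly double the number of effectively transfected cells to explain the result. With matched DNA, equal v-Myc levels and agreement across four independent transfections, a hidden difference of that size is unlikely.

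The calmodulin measurement also needs describing accurately. An immunoblot averages over the culture, so any untransfected cells dilute the increase, and colony-forming cells may carry more than 1.5 times the normal amount. This limits claims about dose per cell but does not alter the colony ratio. Calmodulin is extremely conserved among vertebrates, so the chicken protein is appropriate in quail, and a small N-terminal tag is unlikely to create a transforming activity of its own.

The figure to report is therefore about twofold, or a 100% increase, in v-Myc-induced colony formation. Calculate the ratio within each transfection and give the geometric mean with its confidence interval for four experiments. Suitable wording would be: "Co-expression of FLAG-calmodulin, which raised total calmodulin in the culture about 1.5-fold, approximately doubled v-Myc-induced soft-agar colony formation, from about 100 to 200 colonies per dish, without changing v-Myc levels."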